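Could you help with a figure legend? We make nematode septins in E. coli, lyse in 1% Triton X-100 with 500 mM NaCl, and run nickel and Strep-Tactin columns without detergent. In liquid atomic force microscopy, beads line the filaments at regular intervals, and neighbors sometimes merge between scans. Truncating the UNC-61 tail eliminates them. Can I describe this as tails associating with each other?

For now, I would write "putative co-purified lipid clusters." Merging is suggestive of lipid, which can apparently stay on septins through a purification like yours. Tails carrying lipid would produce the same spacing and truncation result as bare tails. That reading is also unproven, so here is how I would decide.

Start with the most informative experiment, a chloroform and methanol extraction of full-length protein, truncated protein and buffer alone. Run thin-layer plates against phosphatidylethanolamine, phosphatidylglycerol and cardiolipin standards. Test for Triton as well, since it could form beads too.

Next, determine phospholipid per complex from phosphorus in the washed organic phase. Total phosphate would count the septins' bound nucleotide. Include a lipid spike for recovery and standards for the detection limit.

If you find lipid, wash tagged protein on the resin with CHAPS, dialyze the detergent away and recheck lipid content and assembly. Scan before and after adding lipid back. Loss and return of the beads would strongly support lipid, while negative assays and fixed, tail-sized beads would favor protein.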